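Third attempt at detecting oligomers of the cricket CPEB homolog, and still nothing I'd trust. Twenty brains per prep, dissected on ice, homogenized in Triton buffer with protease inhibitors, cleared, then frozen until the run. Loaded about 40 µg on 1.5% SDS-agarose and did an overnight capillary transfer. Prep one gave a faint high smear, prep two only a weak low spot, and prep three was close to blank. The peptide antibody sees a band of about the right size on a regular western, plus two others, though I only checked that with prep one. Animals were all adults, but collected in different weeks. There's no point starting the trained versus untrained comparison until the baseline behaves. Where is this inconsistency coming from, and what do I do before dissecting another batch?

I suspect a scarce protein is being variably lost during clearing or storage, but the antibody is also unproven. Before dissecting, run boiled samples of all three preps, plus any pellets, on one western with a total protein stain.

- If the signal is in the pellets, clear gently, around 1,000 g.
- If preps two and three are weak or degraded, use fresh lysate, then match age, sex and collection time.
- If all three match, suspect transfer or sensitivity. Include a known aggregate control, and load more or concentrate by immunoprecipitation.

Validate the antibody against expressed cricket CPEB and ideally RNAi tissue, since either extra band could explain the smear. Then split one homogenate to compare fresh with frozen. Untrained brains may contain little oligomer, so aim first for reproducible monomer.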